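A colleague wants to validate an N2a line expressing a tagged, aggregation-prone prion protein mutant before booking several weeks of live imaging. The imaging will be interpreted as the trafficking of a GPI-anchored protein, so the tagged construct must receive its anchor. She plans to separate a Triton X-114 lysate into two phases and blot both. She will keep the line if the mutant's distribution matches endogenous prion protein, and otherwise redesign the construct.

This acceptance rule could throw away a good line. Endogenous prion protein goes overwhelmingly into the detergent, but some aggregation-prone mutants in N2a cells leave a substantial minority in the aqueous phase even though they carry anchors. The decision should rest on release by phosphatidylinositol-specific phospholipase C (PIPLC). If her mutant divides between the phases, she should proceed as follows.

1. Combine 120 µL of lysate in 2% Triton X-114 with 120 µL of 6 M guanidine hydrochloride, and leave it for 45 minutes at room temperature. This drives such mutants almost entirely into detergent at the next separation. It does not establish anchorage, since unfolding might simply expose hydrophobic stretches of protein.
2. Add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 buffer.
3. Separate at 37°C and throw away the aqueous layer, along with any protein left in it. This step is essential. Dilution alone leaves about 0.5 M guanidine, and digestion shows no effect in that mixture, whereas it works after the separation.
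4. Add 550 µL of 0.1% buffer to the detergent layer, which is about 50 µL, and let it clear on ice.
5. Hold matched samples for 2.5 hours at room temperature, one with 8 U PIPLC and one without.
6. Separate again, immunoblot both phases for the tag, and reprobe for an endogenous anchored protein.

She should look for enzyme-dependent loss from the detergent, backed by an aqueous gain that runs slightly more slowly. Much of the lost signal will not reappear, so her validation record should not quote a percentage anchored. If neither mutant nor control moves, she should repeat with an extra wash or fresh enzyme.

I recommend booking the microscope once PIPLC releases the tagged protein, even if its native distribution differs from wild type.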